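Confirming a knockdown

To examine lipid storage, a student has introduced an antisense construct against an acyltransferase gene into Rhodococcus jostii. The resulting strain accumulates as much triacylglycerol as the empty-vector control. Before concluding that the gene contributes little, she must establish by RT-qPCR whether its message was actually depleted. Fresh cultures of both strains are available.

Degraded RNA can imitate a knockdown, and steel-bead disruption of rhodococci commonly produces it. Their waxy walls nevertheless yield dependably to abundant lysozyme. Treat each drained 10 mg pellet with 100 µL of a 40 mg/mL solution, free of detergent, for one hour at 37 °C. Purify with a silica column kit, since TRIzol after the enzyme tends to leave no usable RNA. Quantify only DNase-treated samples with crisp ribosomal bands. Because message levels might change during digestion, confirm a small reduction using cells stabilized when harvested.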